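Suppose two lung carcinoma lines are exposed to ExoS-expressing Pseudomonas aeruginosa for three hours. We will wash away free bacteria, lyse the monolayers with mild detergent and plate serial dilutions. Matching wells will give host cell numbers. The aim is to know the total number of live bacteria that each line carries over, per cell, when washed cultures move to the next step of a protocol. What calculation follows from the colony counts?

Start with what survives the wash. A well holds E live bacteria attached outside the cells and I live bacteria inside them. Lysis releases both groups into one suspension, so the plates estimate E + I.

If the lysate has volume V, and plating a volume v of a D-fold dilution gives C colonies, then E + I = C × D × V / v, in colony-forming units. With N host cells in the well, the load per cell is C × D × V / (v × N).

This sum cannot reveal its two terms. That matters when someone uses similar bacterial association to argue that a stronger trypsin-protected ExoS band means more surface injection. Carcinoma lines can bind about equally while differing several-fold in both uptake and that band, so such a claim requires E and I separately.

Here the target is the total carried over, and both groups travel with the cells. The sum is exactly the quantity wanted. Calculate pooled colony-forming units per cell and compare the lines across independent infections.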